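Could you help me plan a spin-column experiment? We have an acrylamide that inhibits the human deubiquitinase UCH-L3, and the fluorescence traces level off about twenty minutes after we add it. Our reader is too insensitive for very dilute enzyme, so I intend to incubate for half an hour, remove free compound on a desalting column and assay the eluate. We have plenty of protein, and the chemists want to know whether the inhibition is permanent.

The column should work, but add an overnight incubation. An acrylamide is a mild electrophile, so it can silence an enzyme in a dissociable complex within minutes and take hours to bond permanently. Your traces level off in either state. At half an hour, the column could strip away a compound that would eventually have stayed for good.

1. Mix enzyme with enough excess inhibitor to suppress activity. Incubate one set for 1 hour and another for 12 hours, having checked that protein and compound last that long.
2. Give each set its own vehicle tube, aged equally. Fresh enzyme would make ordinary decay look like inactivation. Include known reversible and irreversible inhibitors at both times.
3. Desalt every sample identically, match protein concentrations and promptly add substrate at about five times Km. The reversible reference helps show that the column removes free compound.
4. Follow product P over time t. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where vᵢ is the initial rate, vₛ the final rate and k the recovery rate constant. Divide vₛ by the matching vehicle rate to obtain recovery, R.
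5. Compare the durations. Negligible R at both means irreversible inhibition on that timescale. Substantial, stable R means reversible inhibition over that period. If R drops towards zero, provisionally report slow irreversible inactivation.
6. If R is still falling, add later samples. The slope of ln R against incubation time estimates the wait, assuming first-order loss.
7. Check low recoveries for upward curvature, since a reversible compound may simply leave slowly. Examine the desalted protein by native mass spectrometry for an adduct that survives high collision energy.

Give the chemists the incubation times with your verdict. Activity alone only suggests slow bond formation, because incomplete initial binding could also raise early recovery.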